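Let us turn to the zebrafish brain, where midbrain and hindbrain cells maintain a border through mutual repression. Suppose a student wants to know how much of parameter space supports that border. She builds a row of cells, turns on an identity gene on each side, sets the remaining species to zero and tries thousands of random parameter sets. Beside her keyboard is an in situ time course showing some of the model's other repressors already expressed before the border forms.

An experienced modeler would go straight to the order of expression in that time course. The fish has those repressors ready, while the simulated cells must first make them. In the meantime an activator works unopposed, and a bistable cell can remember that accident indefinitely. Perfectly adequate parameters get counted as failures.

So what should she do? She writes the early species' equations for a single cell, with later signals off, and solves dx/dt = 0. She uses a root finder from several guesses, since a time course might never settle. Above all, she repeats this for every parameter set, because changing synthesis or decay changes the background. She places the answer in the cells that express those genes, and then adds her identity genes. Anything truly absent, or whose induction is the question, remains at zero.

The difference may be severalfold, though that expectation is borrowed from one insect model. She finds her own figure by running the same parameters both ways. She reports both, because her new background is an approximation that also gives the pattern a head start.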